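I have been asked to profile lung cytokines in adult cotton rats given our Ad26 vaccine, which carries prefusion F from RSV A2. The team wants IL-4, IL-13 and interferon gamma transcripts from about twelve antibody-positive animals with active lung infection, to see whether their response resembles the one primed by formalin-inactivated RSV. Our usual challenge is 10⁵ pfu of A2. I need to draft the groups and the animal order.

My first problem is getting those twelve animals. After A2 challenge, cotton rats that seroconvert to this vaccine almost never have culturable lung virus, even at low vaccine doses. I would end up profiling protected lungs and infected nonresponders.

Ten times more A2 is tempting, but it yields almost no additional useful animals. It also tends to increase alveolitis in vaccinees and controls, which I do not want underneath an inflammatory readout. I need a different challenge strain together with a barely seroconverting vaccine dose.

1. I will vaccinate once intramuscularly with 2×10⁵ particles. The working range extends to 6×10⁵, but only about a fifth of animals qualify there, against about half at the lower dose. At 10⁶ or more, I would rarely get any even after changing strain.
2. I will include mock-vaccinated, previously infected and formalin-inactivated RSV controls.
3. At week 7, I will measure antibodies and then give 10⁵ pfu of RSV B Wash 18537 intranasally.
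4. Five days later, I will divide each animal's lungs among plaque assay, histology and cytokine RNA extraction.
5. I will sort vaccinees into seronegative infected, seropositive infected and seropositive protected sets, and compare each separately with the controls. Pooling could dilute a response confined to one set.

Could I keep A2 and use NS1 RT-qPCR? I would normalize to beta-actin and call positives above the geometric mean of naive, uninfected animals plus 10 standard deviations. That finds RNA in many plaque-negative lungs, but it cannot establish the infectious virus this request calls for.

Because the results will inform safety, I will also span a wide dose range and score protected lungs, as enhanced disease is reported to occur without recoverable virus.

Twenty-four animals should give about twelve that qualify. To leave a margin, I am ordering thirty for the 2×10⁵ group and booking B Wash for the challenge.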